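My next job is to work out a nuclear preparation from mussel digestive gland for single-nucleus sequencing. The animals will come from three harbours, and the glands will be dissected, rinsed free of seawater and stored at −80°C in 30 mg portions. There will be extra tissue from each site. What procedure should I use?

Sea salt upsetting the buffer is an obvious thought, but the rinse covers that. I am more interested in storage doing part of the processing for me, since force applied beyond what is needed often reduces the return. Some light-curable peptides behave that way: pushed to assemble more strongly, they polymerise worse, probably through unsuitable packing.

My extra push would be detergent. Frozen shrimp hepatopancreas yields its nuclei merely on thawing in buffer, and standard Tween-20 can destroy them, probably because they are exposed. Mussel gland is also soft digestive tissue, so I suspect the same, without knowing it. I could waste the collection and blame its storage.

I will pilot cold salt-Tris buffer without detergent beside a portion with 0.03% Tween-20. Both will thaw in buffer, get two minutes of mincing and pipetting, and go through 40 µm and then 20 µm strainers. If my suspicion holds, staining should show more smooth, free nuclei without Tween, and I will omit it throughout.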